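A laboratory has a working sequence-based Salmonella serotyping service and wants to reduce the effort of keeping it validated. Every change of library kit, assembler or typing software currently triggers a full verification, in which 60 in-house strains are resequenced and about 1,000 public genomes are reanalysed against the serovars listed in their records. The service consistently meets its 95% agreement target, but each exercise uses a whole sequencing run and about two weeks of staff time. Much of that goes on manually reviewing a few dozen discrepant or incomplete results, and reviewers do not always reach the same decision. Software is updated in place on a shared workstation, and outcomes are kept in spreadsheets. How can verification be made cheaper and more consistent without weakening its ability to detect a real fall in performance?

The biggest saving comes from testing only what each change can affect, and comparing results with the last validated run on a frozen dataset. Assembler and typing software changes need no sequencing, because archived reads from the 60 strains test them equally well. Only kit changes need fresh libraries. About 15 to 20 strains, covering common serovars and difficult antigens, can share a routine run, with depth, contiguity and O antigen locus coverage compared against baseline, since that low-GC region is sensitive to kit bias. All 60 can be reserved for a new platform or substantially different chemistry.

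The public set should be curated once. Many discrepancies are probably the same mislabelled records or naming differences being reviewed repeatedly, which the old spreadsheets will quickly confirm. Even a database's computed serovar can differ from a local run of the same program. Each genome needs stored reads, an agreed answer and a recorded reason, supported by a second tool or phenotyping. Recurring conflicts can be settled as a group when a tree of the disputed antigen gene and genome clustering, both including confirmed references, support the same call. A cgMLST serovar label is a poor tie-breaker, because it names the nearest reference even when the antigens differ. Unresolved cases should be tracked but unscored, while difficult ones with known answers stay in. Thereafter, reviewers see only calls that have changed.

Consistency comes from a synonym table and written rules for monophasic variants, partial formulae and ambiguous calls, applied by script. Anything outside those rules goes to two reviewers, whose decision becomes a new rule in a version-controlled log.

Updating in place should stop. A versioned container with pinned databases lets old and new pipelines run side by side and makes rollback easy. Non-urgent updates can then be batched once or twice a year.

Acceptance criteria also need tightening, because 95% overall agreement can hide the complete loss of an uncommon serovar. Sensible additions are no new errors in priority serovars, an explanation for every previously correct call that changes, and a preset limit on incomplete results. A control strain on routine runs will catch drift between verifications.

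Before switching, the laboratory should replay a past update and a few deliberate faults, such as downsampled reads or a deleted antigen allele. Catching these gives the accreditation assessor evidence that sensitivity has been preserved.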